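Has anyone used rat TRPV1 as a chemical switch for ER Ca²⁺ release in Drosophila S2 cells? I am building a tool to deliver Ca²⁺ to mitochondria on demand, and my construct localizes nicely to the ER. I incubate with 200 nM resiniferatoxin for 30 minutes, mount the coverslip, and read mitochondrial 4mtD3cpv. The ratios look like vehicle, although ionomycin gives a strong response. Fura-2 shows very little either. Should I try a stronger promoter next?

Change the assay before the promoter, starting with the sensor. ER TRPV1 can produce a leak so slow that SERCA recovers much of it, leaving matrix Ca²⁺ barely above its resting level of roughly 0.1 µM. Your probe has a Kd around 0.6 µM. It can report ionomycin, or ATP in mammalian cells, and still miss that leak. Fura-2 may barely register it either.

Use mito-R-GECO1, with a reported Kd around 0.14 µM, even though you lose the ratio. To assess other probes, calculate occupancy as Cⁿ/(Kdⁿ + Cⁿ), where C is free Ca²⁺ and n is the Hill coefficient. Look for a large change just above rest and a wide dynamic range.

Next, drop the incubation. An early matrix rise can turn into a decrease by 30 minutes. Your dose may also be far too low, since the ER channel can need about 10 µM.

1. Titrate resiniferatoxin up to 10 µM with an ER sensor to establish release.
2. Transfect mito-R-GECO1 in a fly expression vector 48 hours before recording.
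3. Use Ca²⁺-free saline with 1 mM EGTA at room temperature, and acquire RFP images every 5 seconds.
4. Collect a baseline, add agonist on the microscope, and continue for several minutes.
5. Add 1 µM ionomycin last to verify the probe and remaining stores.
6. Subtract background and compute (F − F₀)/F₀ per cell, taking F₀ from the baseline. Compare with vehicle at matching times and report the proportion of responders.

Include cells lacking your construct, and test 10 µM 5′-iodoresiniferatoxin both before agonist and by itself. Monitor matrix pH too, because a more alkaline matrix can mimic uptake.

The basis for this advice is a single mammalian line, so compare the probes in your S2 cells. If your switch eventually delivers large loads, the red sensor may saturate, and a lower-affinity probe will serve you better.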